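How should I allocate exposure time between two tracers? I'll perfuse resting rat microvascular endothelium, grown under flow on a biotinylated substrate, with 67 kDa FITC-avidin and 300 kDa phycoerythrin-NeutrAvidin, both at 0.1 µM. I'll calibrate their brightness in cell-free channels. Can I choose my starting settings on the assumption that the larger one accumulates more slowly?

You're forecasting speed from size, which works provided that both travellers face the same obstacle. It fails when the larger has a separate way through. Polymer-coated streptavidin quantum dots, for example, appear to cross endothelial cell bodies, and can accumulate about four times as fast as the much smaller avidin.

Both of your tracers, however, are proteins that pass at the junctions, where the larger is hindered more. Neither has the bypass needed to reverse the order.

Go ahead, allowing for phycoerythrin-NeutrAvidin to accumulate at roughly a third of avidin's molar rate. Scale that by your brightness calibration, and keep each exposure fixed throughout the run.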